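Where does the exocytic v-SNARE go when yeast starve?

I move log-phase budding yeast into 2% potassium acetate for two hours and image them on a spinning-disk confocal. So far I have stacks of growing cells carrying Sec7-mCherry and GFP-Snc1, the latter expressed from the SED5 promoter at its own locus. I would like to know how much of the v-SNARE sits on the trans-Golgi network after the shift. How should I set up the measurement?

Most people would overlay Snc1 and Sec7, but that could make an occupied compartment look empty. At this low expression, GFP-Snc1 turns diffuse in nearly all acetate-starved cells, while its paralog Snc2 stays bright on a remodeled trans-Golgi network. Put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter. Pair it with the integral membrane protein Drs2-3xmCherry, because starvation can release peripheral Golgi proteins and Sec7 would need validating. Count cells with foci in each channel, then confirm that the two signals overlap.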